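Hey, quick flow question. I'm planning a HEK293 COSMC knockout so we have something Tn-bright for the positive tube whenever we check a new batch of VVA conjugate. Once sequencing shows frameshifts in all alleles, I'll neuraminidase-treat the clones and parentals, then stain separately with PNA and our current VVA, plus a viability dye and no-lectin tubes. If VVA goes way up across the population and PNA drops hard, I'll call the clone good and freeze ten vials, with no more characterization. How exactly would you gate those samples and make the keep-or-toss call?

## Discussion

These cells have one job, which is to bind VVA strongly and consistently when a new conjugate arrives. Losing COSMC should sharply reduce core 1 synthesis and leave plenty of Tn. Frameshifts and bright VVA wouldn't prove that all core 1 is gone, but does that matter for a positive tube? A little remaining core 1 wouldn't stop VVA binding the abundant Tn, and you're testing that binding directly with a conjugate you already trust. So your test fits the purpose.

I'd gate cells on FSC-A versus SSC-A, singlets on FSC-H versus FSC-A, then viability-dye-negative events, collecting about 10,000. At identical detector settings, overlay each clone's whole live singlet population with the treated parentals and its own no-lectin tube. Subtract the no-lectin medians, and put the VVA-high boundary at about the 99th percentile of VVA-stained, treated parentals. Those parentals should be bright with PNA, which also shows that the neuraminidase worked.

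As working cutoffs, I'd keep a clone with one VVA peak, about 95% of cells above the boundary, a median around tenfold over parental, and PNA down by roughly 80% or more. PNA needn't reach the no-lectin baseline. I'd toss anything with a weak VVA shift or a distinct VVA-low or PNA-bright subpopulation.

If a clone passes, freeze your ten vials with no more characterization.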